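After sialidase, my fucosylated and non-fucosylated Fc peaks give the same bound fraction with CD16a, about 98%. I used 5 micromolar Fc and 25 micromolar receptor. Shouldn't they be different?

Their affinities should differ, but you're saturating both. With about 20 micromolar receptor free, a Kd of 400 nM gives 98% bound and 20 nM gives 99.9%, which you can't reliably distinguish.

Make the receptor limiting so the glycoforms compete. Keep Fc at 5 micromolar and try 0.5, 1, 2.5 and 5 micromolar CD16a, plus Fc alone. Non-fucosylated Fc typically binds at least tenfold tighter, so its free peaks should disappear first.

Within one spectrum, divide its bound/free ratio by that of the fucosylated form to get the fold difference in affinity. If receptor glycans crowd the complex peaks, follow depletion of free Fc instead. Compare zero with two fucoses, since singly fucosylated Fc still has one unfucosylated chain and binds tightly.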